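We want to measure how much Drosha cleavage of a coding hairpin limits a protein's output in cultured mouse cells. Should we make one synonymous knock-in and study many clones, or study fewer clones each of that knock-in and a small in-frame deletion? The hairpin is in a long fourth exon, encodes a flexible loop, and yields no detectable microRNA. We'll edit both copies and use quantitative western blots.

Losing a microRNA would be the standard worry, but this hairpin makes none that you can detect. What matters more is whether your replicates all share the same rewritten bases. When an edit accidentally carries a second instruction, every copy repeats it, and agreement between copies only makes the error convincing.

A fourth exon has a donor upstream. A new acceptor inside it could compete with the normal one, producing RNA that is degraded or encodes the wrong protein. Output would rise too little and you would undervalue Drosha. Such new splicing occurs in one budding yeast gene, where it probably increases decay. For mouse cells, treat it as something to check.

Take the two-allele design, because synonymous edits can create a disposal signal even as they erase your target. Screen both sequences for new 3′ splice sites, and confirm that both resist cleavage and that the shortened protein retains its function and stability. Amplify cDNA from exon three to beyond the edit, and sequence unexpected bands. If the knock-in gives less protein, the yeast test is to disable the donor and ask whether rescue returns. Here that would also wreck normal splicing, so use matched cDNA constructs lacking the intron, checked for cryptic donors, in which the gap should close. Base the estimate on an allele with no new junctions.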